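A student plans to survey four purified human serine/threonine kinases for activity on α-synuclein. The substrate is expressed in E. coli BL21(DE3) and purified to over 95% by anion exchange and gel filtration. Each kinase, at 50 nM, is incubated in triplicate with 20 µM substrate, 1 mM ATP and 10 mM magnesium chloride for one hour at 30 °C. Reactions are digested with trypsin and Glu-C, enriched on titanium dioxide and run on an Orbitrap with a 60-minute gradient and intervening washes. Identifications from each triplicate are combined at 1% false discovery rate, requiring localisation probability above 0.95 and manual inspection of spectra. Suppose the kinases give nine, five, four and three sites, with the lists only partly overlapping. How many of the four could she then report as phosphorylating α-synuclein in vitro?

The tempting answer is four, so let me see what those lists establish. False identifications are unlikely to explain them, given the error threshold and manual inspection, and a misplaced site would still be a phosphate on α-synuclein. Washes reduce carryover. Kinase autophosphorylation gives peptides of different sequence, so that shouldn't confuse her either.

What I can't find is anything showing that the phosphate was added during the incubation. There is no reaction without kinase or without ATP. Expression in E. coli makes heavy prior phosphorylation unlikely, but bacteria do have serine/threonine kinases, and 95% purity says nothing about trace modification. With 20 µM substrate, an illustrative occupancy of just 0.1% is 20 nM phosphoprotein, which titanium dioxide enrichment and an Orbitrap could readily detect. So the method could return real, well-localised sites even from an inactive kinase.

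Don't the different lists rescue it, since all four share a substrate? They would if detection were complete, but peptides near the detection limit are picked up erratically from run to run. Pooling each triplicate counts a site seen once the same as one seen every time. Partly overlapping lists could therefore come from repeated sampling of one faint background. Nine sites is more suggestive than three, but a site count doesn't measure how much phosphate was transferred, and even the shortest list can't be assumed to be the baseline.

On those data alone, she could report none of the four as demonstrated, although some or all may well be active. I'm confident of that limit, while background phosphorylation itself is only a risk. Have her run the same substrate batch without kinase, in triplicate through the whole workflow, and compare phosphopeptide intensities replicate by replicate. She can then report each kinase preparation that raises a site clearly and reproducibly above that control.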